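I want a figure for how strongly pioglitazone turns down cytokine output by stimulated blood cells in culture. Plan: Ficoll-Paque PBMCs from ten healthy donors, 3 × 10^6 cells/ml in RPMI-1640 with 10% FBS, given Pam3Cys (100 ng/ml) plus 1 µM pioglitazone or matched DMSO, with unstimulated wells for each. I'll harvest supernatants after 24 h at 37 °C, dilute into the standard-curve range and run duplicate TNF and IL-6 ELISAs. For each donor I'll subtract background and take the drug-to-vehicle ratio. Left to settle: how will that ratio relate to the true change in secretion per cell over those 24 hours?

I am measuring what remains in the supernatant at 24 hours, so I need to consider whether that tracks what was secreted. IL-6 is fairly stable and accumulates, whereas TNF peaks earlier and some is taken up or degraded. A similar fractional loss in both wells cancels in the ratio. To distort it much, pioglitazone would have to change clearance or the timing of release substantially, which seems unlikely at 1 µM.

Next I wonder whether the wells still contain equal numbers of producing cells. They start from the same donor suspension, monocytes do not divide appreciably in a day, and this concentration is well below those usually toxic. A false 20% reduction would need roughly a fifth of the producers to be lost early and only with drug, which I would not expect. DMSO is matched, and dilution into the standard range deals with ELISA saturation.

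So I expect the ratio to be a good estimate of the true change in average secretion per plated cell over those 24 hours, with no substantial bias in either direction. A ratio of 0.8 would mean about 20% less output. I would report TNF and IL-6 separately, as the effect of a nominal 1 µM pioglitazone in 10% FBS under this stimulus.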